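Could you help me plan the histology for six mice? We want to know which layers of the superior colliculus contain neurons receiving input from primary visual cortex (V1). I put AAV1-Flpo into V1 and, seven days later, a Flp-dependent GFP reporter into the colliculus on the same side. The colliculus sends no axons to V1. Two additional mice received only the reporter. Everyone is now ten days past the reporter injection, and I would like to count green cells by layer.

Your planned count will answer the question. Transport direction becomes ambiguous with AAV1 when neurons in the counted region send axons to the injection site, where they can pick up virus directly. In those circuits, you would compare the labeled cells with both a terminal map and a conventional retrograde tracer. Collicular neurons have no axons in V1, so you can proceed without those extra groups.

1. Wait until more than two weeks have passed since the reporter injection, then perfuse all the mice at the same interval.
2. Section the cortex and confirm that each injection was confined to V1. Decide on exclusions before looking at the counts.
3. Process the two reporter-only mice alongside the others, using identical staining and imaging settings. Green somata in these controls indicate expression without Flp, which you would need to resolve first.
4. Take evenly spaced sections through the colliculus and stain for NeuN. Draw the layer boundaries with the GFP channel hidden.
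5. Restrict sampling to the area reached by the reporter, since a layer that received none will look empty whatever its input.
6. Count somata positive for both GFP and NeuN, and divide by the sampled area of each layer.
7. Calculate one density per layer for each mouse, and plot the individual animals along with the group summary.

Describe the cells as putative V1 recipients labeled by anterograde transsynaptic spread. If you later need to prove input to a particular neuron, record from it while stimulating V1 axons optogenetically.

Labs have had mixed results with AAV1 spread, and it may not work equally well everywhere. Check that your labeling is reproducible and clearly exceeds the reporter-only background, and avoid treating unlabeled neurons as unconnected.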